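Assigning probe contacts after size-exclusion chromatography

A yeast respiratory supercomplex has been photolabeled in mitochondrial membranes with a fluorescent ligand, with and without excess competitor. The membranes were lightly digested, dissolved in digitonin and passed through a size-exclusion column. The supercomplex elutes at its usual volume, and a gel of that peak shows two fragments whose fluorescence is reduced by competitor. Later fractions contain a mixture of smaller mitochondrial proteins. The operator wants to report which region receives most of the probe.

Run every column fraction on gels and identify all competable bands by mass spectrometry before ranking regions. A nicked complex can shed a heavily labeled domain with little change in elution, leaving that domain among labeled contaminants in later fractions. Sum each target fragment's competable signal across fractions, correcting for the proportion loaded, and divide by the target's total. Evidence for shedding is limited, so also label and digest purified complex and load it unfractionated. Labeled bands found there but absent from the peak suggest loss, although purification can change labeling and cleavage.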